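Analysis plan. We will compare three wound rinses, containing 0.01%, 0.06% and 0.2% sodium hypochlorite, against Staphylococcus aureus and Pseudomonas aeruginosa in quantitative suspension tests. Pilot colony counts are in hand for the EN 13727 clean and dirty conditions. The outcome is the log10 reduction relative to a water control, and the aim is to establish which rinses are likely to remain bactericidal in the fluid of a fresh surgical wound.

Each count reflects the chlorine left after the organic load has consumed its share. Exudate peptides probably consume it more readily than folded albumin, so matching total protein misleads. The clean condition can overstate killing by several logs, while the dirty condition, with its erythrocytes, can understate it.

The primary analysis will therefore use new runs containing peptides. We will suspend bacteria in sterile broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L sodium chloride, pH 7.2). One volume will stand for two minutes with one volume of 3 g/L bovine serum albumin before receiving eight volumes of rinse, giving 2 g/L peptone and 0.3 g/L albumin. Samples will be neutralized at 1, 5 and 15 minutes. Both standard loads will run alongside.

Because support for this recipe is limited, we will pair it with acute exudate, using a rinse that kills partially. We will report the mean difference in log reduction (artificial minus exudate), its confidence interval, and the mean ± 1.96 standard deviations. A positive mean will indicate overstated efficacy.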